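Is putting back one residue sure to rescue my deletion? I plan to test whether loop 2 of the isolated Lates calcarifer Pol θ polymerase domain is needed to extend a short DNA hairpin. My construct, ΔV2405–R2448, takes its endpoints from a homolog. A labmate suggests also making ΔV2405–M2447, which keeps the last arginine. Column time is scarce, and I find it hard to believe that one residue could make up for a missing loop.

Yes, for this enzyme and this reaction, keeping R2448 returns activity to about wild type. Your original construct is severely impaired because it loses that arginine, which sits at the hinge that contacts the primer. If you tested it alone, you would credit a loop body that hairpin extension does not need. The arginine may align the primer, or losing it may strain the hinge, but the rescue holds whichever explanation is right.

A binding assay won't save you the purification, since the impaired enzyme can bind DNA normally. Neither will a second substrate, because the construct still lacks both the body and the contact.

The guarantee stops at short hairpins, so don't assume that the body is dispensable for lesion bypass or end joining.

Make your labmate's construct and the interior deletion ΔP2402–P2441 as well as your own. Titrate all three against wild type from 0.5 to 500 nM, using 1 μM hairpin with a poly-dT template, 100 μM dATP and 5 mM MgCl2 for 5 minutes at 37°C. When both arginine-keeping constructs extend well, attribute the defect to the boundary.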